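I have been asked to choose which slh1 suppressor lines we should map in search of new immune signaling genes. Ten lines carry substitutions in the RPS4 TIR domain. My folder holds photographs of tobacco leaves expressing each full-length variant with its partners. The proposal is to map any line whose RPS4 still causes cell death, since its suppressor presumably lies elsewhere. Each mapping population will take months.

The shortlist depends on whether those RPS4 variants really work, and these photographs cannot establish that. An overexpressed pair can trigger death despite a TIR defect. It might hide something like a third of damaging alleles, although that figure has very little behind it. We could spend months mapping our way back to RPS4.

Before choosing, I will put all ten substitutions into the autoactive fragment, residues 1–250 with C-terminal GFP. I will express each in Nicotiana tabacum with no partner or effector, beside the wild-type fragment and GFP alone, and read the leaves after roughly three days. A known neutral substitution, if we have one, will help show whether the fragment is oversensitive.

I will also repeat the full-length tests, once with RRS1-SLH1 and once with RRS1 plus AvrRps4. The first mix must lack wild-type RRS1, which would suppress its activity. Both formats need immunoblots from tissue harvested before collapse, so I can separate poor signaling from poor accumulation.

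Any normally accumulating variant that repeatedly gives less death in either format is impaired, and its line comes off the shortlist for now. That includes lines whose photographs show full collapse but whose fragments fail. Poorly accumulating variants cannot be cleared either. Only variants active both ways remain candidate passengers.

Then I will cross the candidate passengers and the lines with conflicting results to an rrs1 knockout and an rrs1 rps4 double knockout. Because slh1 is recessive, both crosses leave it able to act, but only the first supplies working RPS4. If the first gives stunted progeny expressing defense genes and the second gives healthy progeny, the RPS4 mutation explains the suppression. The mapping budget should go to lines whose suppression these crosses do not attribute to RPS4.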